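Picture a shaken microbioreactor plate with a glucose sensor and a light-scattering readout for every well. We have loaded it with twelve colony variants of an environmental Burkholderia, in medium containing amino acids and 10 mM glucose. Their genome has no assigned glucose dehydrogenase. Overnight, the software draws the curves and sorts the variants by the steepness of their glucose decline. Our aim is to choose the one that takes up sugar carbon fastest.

Now ask what makes that sensor signal fall. It falls when cells consume glucose, but it also falls when they oxidize glucose to gluconate and leave all six carbons in the well. The annotation offers no protection, because Burkholderia can do this with no enzyme assigned to the job.

One variant might leave about a third of its glucose as gluconate and another nearly all of it, to be eaten later. Those proportions are poorly established across species and media, so we have to measure them here.

We run replicate wells and harvest them from early growth into stationary phase, most often as glucose runs out. In each filtrate, and in sterile medium, we assay glucose and gluconate and check for 2-ketogluconate. We add their millimolar concentrations, subtract that total from the starting total, and multiply by six. That gives millimoles of sugar carbon consumed per liter.

Suppose a well holds 1 mM glucose and 7 mM gluconate. The sensor says 90% is gone, yet only 20% has been consumed. So we rank by how quickly the total falls.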